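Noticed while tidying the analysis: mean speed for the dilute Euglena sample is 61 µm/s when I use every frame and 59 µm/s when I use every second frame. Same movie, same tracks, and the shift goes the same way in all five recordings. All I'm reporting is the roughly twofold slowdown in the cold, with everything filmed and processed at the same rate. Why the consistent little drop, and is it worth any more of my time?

The drop is expected, and it isn't worth more of your time. Skipping frames replaces two short steps with one straight line, which can never be longer than their sum. You cut the corners off Euglena's helical path and remove some tracking jitter, so the speed falls in every recording.

A 3% shift is negligible beside a twofold slowdown, even if it differs a little between warm and cold samples. Keep using every frame for both, and state the frame interval and that speeds came from frame-to-frame displacements in your methods.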